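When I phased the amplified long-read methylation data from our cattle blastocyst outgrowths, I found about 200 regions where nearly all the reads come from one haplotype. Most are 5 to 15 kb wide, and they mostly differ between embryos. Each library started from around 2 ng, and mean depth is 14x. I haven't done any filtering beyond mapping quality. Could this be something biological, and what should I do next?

Most of these are probably allelic dropout from amplifying too few molecules. Two nanograms is only about 300 copies of each haplotype, and after preparation losses, 14 reads may represent just a few originals. Regions about a fragment or two wide that differ between embryos fit that well.

I'd check in this order:

- Deduplicate by alignment start and end, allowing a little tolerance, and recount. Twelve reads collapsing to two or three molecules would largely settle it.
- Test the unique counts against a 50:50 expectation, correcting for all windows examined. At this depth, some will look skewed by chance.
- Inspect survivors for sparse heterozygous SNPs, repeats and consistent preference for the reference allele, which suggest phasing or mapping errors. If your chemistry converts cytosines, mask C/T and G/A SNPs or phase in a strand-aware way.
- Make an independent library from the original DNA of two or three embryos. Dropout will move, whereas a real effect will recur on the same haplotype.

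Imprinting normally gives reads from both haplotypes with different methylation, and embryonic aneuploidy affects much larger regions. Small heterozygous deletions are possible, so confirm reproducible candidates by breakpoint PCR on unconverted DNA.

For future libraries, use 5 to 10 ng if possible, with fewer cycles. If this is EM-seq, try denaturing 6.6 µL eluate with 13.4 µL formamide at 80°C for 10 minutes instead of the usual 20% at 85°C, then chill and deaminate directly. This probably keeps more long molecules intact, but check duplicates at matched depth on a split sample. Deeper sequencing won't recover lost molecules, so exclude the affected regions from allele-specific methylation calls for now.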